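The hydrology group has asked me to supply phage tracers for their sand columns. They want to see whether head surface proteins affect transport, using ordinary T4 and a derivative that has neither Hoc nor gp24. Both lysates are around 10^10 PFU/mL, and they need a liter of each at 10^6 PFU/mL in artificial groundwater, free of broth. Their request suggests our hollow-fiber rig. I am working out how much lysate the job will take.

Each liter requires 10^9 PFU, which is only 0.1 mL of lysate before losses. I have no reason to concentrate anything.

I do have a reason to avoid the rig. Hoc is usually dispensable, but heads missing both it and gp24 can lose infectivity during hollow-fiber processing. If I assumed wild-type recovery, phage inactivated at my bench could be counted as phage trapped in sand.

I will load a milliliter onto Sepharose 4B equilibrated in their groundwater, elute by gravity and keep the void-volume peak. Wild type gets its own matching column. Recovery is the pool's titer times its volume, divided by the load's titer times its volume. I will keep the pools cool and near neutral pH, check survival in groundwater and retiter just before injection.

Should they later need bulk filtration, I will first run repeated small batches of both strains under production conditions, with unpumped controls, counting total PFU at every stage. Little evidence exists on this weakness, so I cannot borrow a correction factor.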